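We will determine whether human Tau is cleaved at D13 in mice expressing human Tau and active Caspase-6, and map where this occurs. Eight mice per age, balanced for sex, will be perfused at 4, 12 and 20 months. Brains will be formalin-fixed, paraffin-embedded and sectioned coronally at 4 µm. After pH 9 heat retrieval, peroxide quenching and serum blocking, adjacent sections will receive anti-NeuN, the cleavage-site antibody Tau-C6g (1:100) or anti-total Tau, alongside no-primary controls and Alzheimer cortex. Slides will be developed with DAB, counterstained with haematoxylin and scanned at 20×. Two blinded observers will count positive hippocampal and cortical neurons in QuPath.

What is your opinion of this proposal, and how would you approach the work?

The claim rests on what a brown neuron means, so I want to consider what else could produce one. Endogenous peroxidase and mouse immunoglobulin are candidates, but perfusion and quenching reduce them, and the no-primary sections would reveal what remains. Those sections would also expose age-related pigment. Failed retrieval should be apparent from the Alzheimer cortex and total Tau staining. Adjacent 4 µm sections won't always contain the same neurons, but they are adequate for regional mapping.

What troubles me more is the primary antibody binding the wrong molecule. Omitting it cannot test that, and Alzheimer cortex shows only that it stains something in diseased human tissue. A cleavage-site antibody recognises a few residues at a newly exposed end. Active Caspase-6 creates new ends on many proteins, and mouse Tau, if these animals retain it, resembles human Tau around D13. Abundant uncleaved human Tau might also bind weakly at 1:100. Either could give convincing neuronal staining that increases with age and overlaps total Tau.

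Would peptide competition settle it? Probably not, because occupying the binding site blocks both intended and cross-reactive binding. Other genotypes are more informative. Mice with human Tau but no Caspase-6 transgene would show whether staining depends on the added protease, while mice with Caspase-6 but no human Tau would reveal staining of cleaved mouse proteins.

I would keep the mapping design with two additions. First, I would stain those two age-matched genotypes in the same runs, keeping the mouse Tau background constant. Second, I would immunoprecipitate Tau from unfixed brain with a human-specific antibody that binds downstream of D13, then blot with Tau-C6g beside recombinant intact and D13-cleaved Tau, since losing thirteen residues barely changes mobility. The antibody may well be specific, but I am fairly confident that the present design could not distinguish cross-reactivity from the cleavage you want to map.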